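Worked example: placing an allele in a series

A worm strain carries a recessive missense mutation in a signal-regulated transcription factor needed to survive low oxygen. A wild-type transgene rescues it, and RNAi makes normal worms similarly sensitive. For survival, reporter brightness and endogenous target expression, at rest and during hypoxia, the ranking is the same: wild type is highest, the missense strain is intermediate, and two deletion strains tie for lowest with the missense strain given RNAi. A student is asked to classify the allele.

Most geneticists would begin by ranking the allele against a null and calling it a partial loss of function. Here that is correct.

The reading becomes unsafe when a missense allele is judged only by recessiveness, rescue and a survival phenotype shared with RNAi. A factor trapped in a repressing state can satisfy all three. Such a protein, however, pushes expression below the null level, and depleting it brings expression back up. In this example the mutant lies above the nulls in every readout, and depletion brings it down to them. Its protein is doing some of the normal job, so classification can proceed in the ordinary way.

First, establish that the gene is responsible. Rescue ties the defect to this locus, and agreement between two deletions makes a background mutation an unlikely explanation for the null phenotype.

Second, express each measurement on a scale running from null to wild type. Calculate (mutant − null) / (wild type − null), using means obtained under the same condition. Zero corresponds to the null and one to wild type. Estimate uncertainty from independent cultures. This fraction describes the phenotype retained and need not equal the fraction of biochemical activity retained.

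Third, assign the class. Values between zero and one throughout, together with the decline after RNAi, identify a hypomorph. They do not reveal whether the substitution reduces the protein's abundance or its effectiveness.

Fourth, describe the gene's role from the deletions. Targets are low both at rest and during hypoxia, so the factor contributes positively to their expression under both conditions. Whether it binds those genes directly is a separate question.

Finally, report the result as a recessive, partial loss-of-function allele of a gene that promotes target expression and survival in low oxygen. No suppressor screen or additional cross is needed to support that statement.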